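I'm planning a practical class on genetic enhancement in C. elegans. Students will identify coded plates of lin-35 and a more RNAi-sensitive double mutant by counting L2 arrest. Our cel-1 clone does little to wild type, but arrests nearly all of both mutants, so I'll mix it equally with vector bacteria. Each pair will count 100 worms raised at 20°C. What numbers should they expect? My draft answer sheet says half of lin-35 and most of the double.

People will warn you that these mutants can arrest from heat alone, but at 20°C that is unlikely to trouble you.

I'd question the assumption that half the dose affects half the animals. When an outcome requires crossing a threshold, the proportion affected need not track the dose proportionally. Similar individuals sitting just beyond the line can all slip back over it after a modest cut.

Your worms are probably in that position, since a clone that hardly touches wild type may give only just enough knockdown in lin-35. On an equal mixture, I'd expect very few lin-35 larvae to arrest. I can't give you a number for the double, but it could also be near zero, and your students would then conclude that the second mutation does nothing.

With cel-1, replacing only a third of the culture can bring lin-35 down to about 5% arrest while leaving roughly half of an enhanced double arrested. Those figures have little replication behind them, and your induction conditions may shift the window, so rehearse before printing anything. Match the cultures for density and try 100%, 85%, 75%, 67% and 50% RNAi culture on both strains, with vector-only controls. Pour the class plates as one batch, using the strongest mixture that leaves lin-35 at about 5–20%. A baseline that low is fine, because the students only have to see the double rise above it.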